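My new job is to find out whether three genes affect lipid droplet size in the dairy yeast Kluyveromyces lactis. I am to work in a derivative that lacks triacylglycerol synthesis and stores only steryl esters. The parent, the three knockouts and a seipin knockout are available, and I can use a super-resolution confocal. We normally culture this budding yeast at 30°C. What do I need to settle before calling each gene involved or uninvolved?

I should run the first experiment at both 30°C and 37°C, and let the seipin knockout decide which temperature I use. In BY-derived Saccharomyces cerevisiae storing only steryl esters, droplets can be few and small at 30°C, and even seipin loss can look mild. At 37°C there are more droplets and the defect is pronounced. Extra steryl ester probably contributes, though heat or altered membranes might instead increase the need for seipin. In my species, the weak signal is only a risk and warming is only something to test.

First, I'll inoculate overnight precultures of all five strains at OD 0.1 into inositol-free synthetic medium with 20 g/L glucose, after confirming that they grow in it. I'll shake one set at each temperature at 200 rpm for 24 hours.

Next, I'll check viability. I can't assume this yeast tolerates the heat, and its membrane lipids may change too.

Then I'll stain with 1 µg/mL BODIPY 493/503, image, and separate droplets by watershed. I'll measure objects with circularity 0.8–1.0 and look through the rejects, where abnormal clusters could end up. I'll compare whole size distributions in 0.05 µm bins, because tiny and supersized droplets can average out to normal.

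If neither temperature gives a clear control, I'll check my resolution. After that, or if heat harms the cells, I'll try driving steryl ester synthesis directly. The S. cerevisiae version uses cells lacking all four neutral lipid acyltransferases, grown in raffinose, with plasmid-borne ARE1 induced by 2% galactose for 24 hours. I would have to adapt it, and accept overexpression and a different carbon source.

If the seipin knockout is clearly abnormal at 30°C, I'll stay there. If it is clear only at 37°C, I'll score everything at 37°C. I'll call a gene negative only beside a clearly abnormal control, and even then allow for subtler defects.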